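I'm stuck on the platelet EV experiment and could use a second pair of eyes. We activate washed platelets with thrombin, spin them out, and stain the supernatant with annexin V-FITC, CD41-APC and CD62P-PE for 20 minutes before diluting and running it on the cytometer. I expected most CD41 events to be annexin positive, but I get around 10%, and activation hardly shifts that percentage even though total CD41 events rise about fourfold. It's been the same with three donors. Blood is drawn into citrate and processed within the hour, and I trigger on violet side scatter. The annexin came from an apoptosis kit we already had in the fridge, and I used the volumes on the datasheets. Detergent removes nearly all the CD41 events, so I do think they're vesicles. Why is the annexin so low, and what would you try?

My best bet is too little calcium. Annexin V needs it continuously, so staining in platelet wash buffer or diluting in PBS would lose the signal while sparing CD41. Use 10 mM HEPES, 140 mM NaCl and 2.5 mM calcium chloride, pH 7.4, for both steps, allowing for any citrate or EDTA in the supernatant. Filter it and avoid phosphate, which forms precipitates with calcium that register on scatter.

If calcium is already present throughout, consider these:

- The signal may be too dim, since violet scatter detects small EVs carrying very little FITC. A whole population shifted slightly toward the gate suggests this. Titrate a brighter conjugate that fits your panel.
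- The annexin may have deteriorated. Test it on heat-killed cells and replace it if they stain poorly.
- Many of the EVs may expose little phosphatidylserine, because thrombin alone is a weak stimulus for that. Adding collagen should raise the fraction.

Next run, split one supernatant between your current method and calcium buffer throughout, with a 5 mM EDTA tube to set the negative gate. Include EVs from platelets given 10 µM A23187 with calcium as a positive control. If calcium causes clotting or staining stays weak, try lactadherin, which binds without it.

Report positives per µL too, since a steady 10% of four times as many events is already a fourfold rise.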